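Intracellular staining is meant to count cells making interferon-alpha, using a drug that traps the protein inside them. Anything secreted before the drug arrives is lost. Stimulated blood cells from sooty mangabeys stop production sooner than those from rhesus macaques, so late trapping can make them seem unresponsive. Any brief event can escape an observation that starts afterward.

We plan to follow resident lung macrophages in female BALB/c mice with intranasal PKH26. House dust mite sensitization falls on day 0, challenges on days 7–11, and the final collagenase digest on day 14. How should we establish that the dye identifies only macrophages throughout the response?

This response also has days in which to subside. Allergen corresponds to the stimulus, and day 14 to the late trap. Dendritic cells can carry dye briefly during the challenges, possibly from engulfed cells, and could be miscounted as resident macrophages despite a clean final check. No drug holds this signal in place, so extra harvests are needed.

1. Measure early labeling in alveolar and interstitial macrophages separately. Dye in both is acceptable.
2. Harvest three or four labeled, allergen-exposed mice on day 8 and, if possible, day 11 or 12. Include labeled saline controls and an exposed, undyed mouse.
3. Gate dendritic cells explicitly, using CD64 and MerTK to exclude macrophages. Negative monocytes and granulocytes cannot vouch for them.
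4. If they are positive, confirm that the macrophage results survive their stricter exclusion.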